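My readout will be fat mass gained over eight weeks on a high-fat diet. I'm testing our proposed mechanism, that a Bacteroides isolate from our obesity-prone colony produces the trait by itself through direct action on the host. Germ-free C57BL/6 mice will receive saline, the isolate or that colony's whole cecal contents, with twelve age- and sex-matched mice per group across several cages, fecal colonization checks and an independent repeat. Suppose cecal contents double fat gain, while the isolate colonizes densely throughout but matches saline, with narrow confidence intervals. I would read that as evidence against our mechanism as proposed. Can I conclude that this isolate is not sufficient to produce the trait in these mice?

A negative result counts only if the isolate had a fair chance, so let's see how it might have been denied one. It could fail to establish, but you're supposing dense colonization throughout. These mice might be unable to develop the trait on this diet in eight weeks, but cecal contents double fat gain under the same conditions. A real effect could be lost in noise or cage variation, but you have several cages, an independent repeat and narrow intervals, which would leave no room for anything approaching a doubling.

Does the readout treat the groups equally? Germ-free mice have enlarged, fluid-filled ceca, which a whole community shrinks and a single strain may not. That could distort a body-weight comparison. You're measuring fat mass, though, and a difference in mostly watery gut contents is a poor candidate for concealing a doubling of fat gain.

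What else separates the groups? The cecal recipients get other organisms, their metabolites and a more mature immune system. The isolate might need a partner to supply a substrate, switch on the relevant genes or make the host responsive. It could therefore be abundant on its own and still behave differently than it does in your colony. That's plausible, but your proposal is that it produces the trait by itself through direct action on the host. If it needs a partner, that proposal is wrong, so this possibility would explain the insufficiency without undermining your reading.

Fecal counts also don't tell us whether it reaches a particular mucosal niche. But it has eight weeks in a gut without competitors, and if it can't get there unaided, that is again a failure to act alone. Could the saline mice have picked up the isolate and erased the contrast? Your fecal checks would reveal that. And they can't be at a ceiling for fat gain, since the cecal group gains twice as much.

None of these rescues the mechanism as you've stated it, so go ahead as planned. With that outcome, you can conclude that this isolate is not sufficient to produce the trait in germ-free C57BL/6 mice over eight weeks on this diet, while leaving open whether it contributes within the community.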